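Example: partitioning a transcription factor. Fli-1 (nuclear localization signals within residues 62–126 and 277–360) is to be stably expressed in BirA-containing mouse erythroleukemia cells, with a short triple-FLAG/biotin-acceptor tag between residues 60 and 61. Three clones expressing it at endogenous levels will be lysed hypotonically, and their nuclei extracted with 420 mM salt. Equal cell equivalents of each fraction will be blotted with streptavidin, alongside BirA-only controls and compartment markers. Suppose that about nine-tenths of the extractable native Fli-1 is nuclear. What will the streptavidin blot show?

Your tag sits right beside the first localization region, so impaired import is worth considering. However, it adds only roughly 5 kDa to a 51 kDa protein, removes none of that signal, and leaves the second signal and the DNA-binding domain intact. Import typically takes minutes, whereas the protein probably lasts an hour or more. Even halving the import rate would leave most of it nuclear, and endogenous expression should saturate neither the importins nor BirA.

Streptavidin will also detect the cell's own biotinylated carboxylases, which may outshine Fli-1, especially in the cytoplasmic fraction. These run at roughly 75, 130 and over 200 kDa, well clear of your protein, and the BirA-only lanes will identify them. Leakage during hypotonic lysis should affect tagged and native Fli-1 alike, so it gives little reason for them to differ.

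You should see a band at roughly 55 to 60 kDa, possibly a doublet, in all three clones and absent from the BirA-only control. With equal cell equivalents and an unsaturated exposure, about nine-tenths of that signal should be in the 420 mM nuclear extract, with a faint cytoplasmic counterpart, mirroring native Fli-1.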